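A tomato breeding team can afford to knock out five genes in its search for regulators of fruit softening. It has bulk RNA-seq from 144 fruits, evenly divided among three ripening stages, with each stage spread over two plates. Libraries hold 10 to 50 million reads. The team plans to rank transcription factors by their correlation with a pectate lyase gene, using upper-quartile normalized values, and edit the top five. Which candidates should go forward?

**1. Why might the ranking select the wrong genes?**

Counts often change disproportionately with library size, which one scaling factor cannot fix. Candidates sharing the lyase's leftover trend climb the list, while true partners with the opposite trend sink. The team could spend a season editing irrelevant genes.

**2. What must be checked before choosing?**

Find each normalized gene's Spearman correlation with the log total of filtered raw counts, even if the leading principal components look clean. Absent dependence, about 95% lie within ±2/√144, or ±0.17. Examine both tails, and plot the lyase and candidates against library size. Negligible dependence means the original normalization will do.

**3. What if dependence is widespread?**

Correct gene-wise, then rank again. For RUV-III, form pseudo-replicates within each stage and plate by averaging the three deepest and the three shallowest libraries separately. Start with housekeeping genes as controls, and use the fewest factors that remove the dependence while preserving stages and known co-expression. Because correction can erase biology confounded with depth, verify the shortlisted correlations by qPCR before editing.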